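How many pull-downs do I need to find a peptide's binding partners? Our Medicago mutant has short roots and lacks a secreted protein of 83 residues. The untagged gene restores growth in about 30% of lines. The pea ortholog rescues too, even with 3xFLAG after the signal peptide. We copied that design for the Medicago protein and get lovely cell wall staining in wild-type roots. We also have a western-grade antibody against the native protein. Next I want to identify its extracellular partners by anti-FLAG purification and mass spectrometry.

Before choosing a replicate number, find out whether your bait rescues the mutant. So far, only the pea fusion has passed that test. 3xFLAG adds about 22 mostly charged residues, roughly a quarter of your protein's length, and it can destroy the activity of one ortholog while leaving another intact. Your staining does not settle this, because an inactive protein can still be exported to the wall. If the tag blocks partner binding, every replicate will miss the interaction you want.

I would work in this order.

1. Secure seed of the tagged pea-gene line, which may turn out to be your only usable bait.
2. Put the Medicago fusion into the mutant. In parallel, try a shorter tag and the opposite terminus, steering clear of residues that structure or mutagenesis marks as important.
3. Raise nine lines for each. That comes from rounding up ln(0.05)/ln(1 − p) with p = 0.3, and gives about a 95% chance of seeing a rescuer if tagging leaves activity unchanged.
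4. Measure root length next to wild type, mutant and untagged complemented plants. Blot apoplastic extracts to confirm secretion and size. Several lines with intact secreted protein and short roots mean you should drop that construct.
5. Bulk up a fusion that rescues. If all the Medicago versions fail, use the pea fusion for imaging and purification, and state that it is a surrogate. Its partners remain candidates until confirmed with the Medicago protein.
6. Use your antibody to locate the untagged protein in fractionated wild-type roots, including compartment markers and a cytosolic enzyme to detect leakage. This tells you whether your bait is sampling the right compartment.

There is too little evidence to put odds on your fusion failing, so let the pilot answer that. Once you have an active bait, three or four biological replicates with matched untagged controls are a reasonable start.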